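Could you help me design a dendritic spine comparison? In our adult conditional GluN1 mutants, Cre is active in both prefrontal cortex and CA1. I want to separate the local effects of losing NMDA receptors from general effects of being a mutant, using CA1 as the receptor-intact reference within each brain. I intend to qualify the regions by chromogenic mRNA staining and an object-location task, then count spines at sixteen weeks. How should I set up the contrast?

Your contrast depends on CA1 having working receptors, so settle that before counting spines. In adult CA1 of one line, examined with one probe, staining and memory look essentially normal while about half the pyramidal neurons have no detectable spontaneous NMDA currents. If your reference is similarly affected, you could subtract away the effect you want.

Expressing cells might mask deleted neighbors, but that is untested, and missed small currents or loss after the staining age are also possible. I advise recording, although it has yet to be compared with an independent measure of deletion in single cells.

1. Use several mutants and floxed littermates at sixteen weeks, matching the staining and behavior, and conceal their genotypes.
2. Sample CA1 and each cortical layer you will analyze. Superficial prefrontal neurons can show heavy loss while most deep ones retain currents.
3. Hold cells at −77 mV in magnesium-free solution with 15 µM glycine, 12.5 µM gabazine, 1 µM CGP55845 and 100 µM ZD7288.
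4. In cells with clear spontaneous events, apply 20 µM NBQX. Count a cell as negative if all events vanish, and positive if slow events persist and 50 µM D-AP5 eliminates them.
5. Collect evoked responses with and without NBQX before applying D-AP5. In a negative cell, an AMPA response without the NMDA response seen in controls supports real loss. A clear NMDA response means you missed its receptors.
6. If many control cells are negative, base the classification on evoked currents.
7. Calculate the negative fraction and its confidence interval, allowing for cells sharing a mouse.

If nearly all CA1 cells are positive, use the reference, stating an upper limit on the negative fraction and that current sizes could still be reduced. If controls are positive and many mutant cells negative, abandon the internal reference and compare each region's spines with the same region in floxed littermates.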